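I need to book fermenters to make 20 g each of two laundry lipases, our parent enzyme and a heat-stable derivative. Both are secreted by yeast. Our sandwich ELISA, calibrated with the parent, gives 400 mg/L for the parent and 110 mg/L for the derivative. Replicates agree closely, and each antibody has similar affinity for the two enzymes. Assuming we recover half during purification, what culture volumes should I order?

The parent needs 100 L. Wait before ordering roughly 360 L for the derivative, because that assumes both enzymes give equal signal per gram. Your affinities describe each antibody alone, whereas the detector must bind enzyme that is already captured. Capture may alter its site, and a fourfold misreading is possible even with excellent replicates. That could account for your whole gap.

First purify a little of each lipase from the same yeast process, and measure both by A280 using their own extinction coefficients. Dilute them in enzyme-free spent medium on one plate, fit four-parameter logistic curves, and check parallelism. At each dilution, calculate r as the derivative's apparent concentration on the parent curve divided by its known concentration.

If r is constant, the titre is 110/r mg/L. Otherwise, reassay the broth against the derivative's own curve. Confirm recovery of known additions, then order litres equal to 20,000 / (0.5 × titre in mg/L). Nobody can predict r for your enzymes, so the volume could move either way.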